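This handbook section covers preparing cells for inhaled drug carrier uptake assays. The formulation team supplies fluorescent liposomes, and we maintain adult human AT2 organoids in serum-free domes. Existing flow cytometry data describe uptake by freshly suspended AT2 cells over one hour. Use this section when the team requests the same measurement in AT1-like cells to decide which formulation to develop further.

The customary way to make AT1-like cells pairs a LATS inhibitor with removal of Wnt activators and growth factors. Markers rise strongly, but the organoids can become shrunken, vacuolated masses that release damaged cells, distorting uptake.

1. After roughly ten days of growth, add the inhibitor directly to complete expansion medium, starting with 10 µM TRULI. Leave CHIR99021 and all growth factors in, because AGER still rises and the organoids keep growing.
2. Continue for seven days, refreshing every two to three days to maintain exposure.
3. Dissociate in TrypLE at 37°C, pipetting and examining at four-minute intervals. Stop once single cells predominate, which can take thirty minutes even in this medium.
4. Quench in 10 mL of cold wash medium, pellet at 400 × g for five minutes, and rewarm, since cold suppresses uptake.
5. Measure uptake in viable AGER-positive singlets, because AT2 cells remain. Report them as mainly transitional cells.
6. Validate this application on spare domes. Count live recovery and compare AGER staining with intact organoids, as digestion may remove epitopes or fragile cells.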